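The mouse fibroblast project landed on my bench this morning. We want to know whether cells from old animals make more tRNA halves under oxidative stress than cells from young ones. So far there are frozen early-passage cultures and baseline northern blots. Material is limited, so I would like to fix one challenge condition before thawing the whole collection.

A tRNA-half band reflects two processes. RNases cut once RNH1 lets go of them, and more product survives when oxidation shuts down RTCB, a ligase thought to mend the nicks. My challenge needs to engage both.

In human U2OS cells, 100 µM menadione for 2 hours does so, and N-acetylcysteine (NAC) cancels the response. Peroxide merely stops the ligase and leaves few halves. Arsenite merely unleashes the RNases, even with NAC present, so an age difference under arsenite might be unrelated to oxidation.

That picture comes from one line, and reports elsewhere vary, so I will pilot it on spare fibroblasts. I will bracket that menadione dose and time, pairing each condition and its vehicle control with a dish that also receives 5 mM NAC. My readouts will be 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, plus precursor tRNA-Tyr fragments for stalled ligation, using mouse-matched probes.

I will thaw the collection once both products appear and NAC removes the induced halves. A non-thiol antioxidant must protect too, since NAC could simply be reacting with the drug.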